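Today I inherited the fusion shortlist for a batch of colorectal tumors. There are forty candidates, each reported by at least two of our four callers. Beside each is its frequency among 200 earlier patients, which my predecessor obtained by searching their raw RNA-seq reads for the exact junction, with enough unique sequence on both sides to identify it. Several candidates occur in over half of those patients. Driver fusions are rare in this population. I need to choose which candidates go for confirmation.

My first question is what those frequencies count. Had they come from lumping together everything the four callers ever reported, I would distrust them, since one prolific caller could have attached a real fusion's gene pair to dozens of unrelated patients. I would then have to recount using agreement within each sample.

But these numbers came straight from the reads. No caller had a say in whether an earlier patient counted, so splitting the history by caller would correct nothing. A junction found in half the archive really is in those libraries, whether through normal transcription or library preparation, and that is far too common for a driver here.

I'll go ahead with the ordinary filter and drop candidates above 10%, setting aside any known pathogenic pair for review. Of the rest, I'll remove likely read-throughs between same-strand genes under 200 kb apart and require four supporting reads from at least one caller. After the routine check that our confirmed positives pass, I'll send the survivors for RT-PCR.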